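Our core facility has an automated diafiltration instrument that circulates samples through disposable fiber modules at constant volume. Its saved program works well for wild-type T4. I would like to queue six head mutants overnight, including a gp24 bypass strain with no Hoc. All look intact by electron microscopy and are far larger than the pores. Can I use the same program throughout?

Take the strain without gp24 and Hoc out of the queue. Recirculation can inactivate it despite full retention and normal micrographs. Use a gravity size-exclusion column in your final buffer and keep the void-volume fractions. This sensitivity has been little studied, so test your instrument on aliquots of each mutant, alongside wild type and unpumped controls. Multiply titer by volume before and after the full program, then divide output by input. Automate a strain only when repeat runs leave enough infectious phage.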